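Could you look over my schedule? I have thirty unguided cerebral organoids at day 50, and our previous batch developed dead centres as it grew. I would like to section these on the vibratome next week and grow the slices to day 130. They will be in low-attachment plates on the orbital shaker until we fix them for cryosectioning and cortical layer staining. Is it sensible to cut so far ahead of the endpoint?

Yes, go ahead next week. Cutting in advance causes trouble when mature slices must later stick to coated glass, because even a few days of floating can leave them unable to attach. For that purpose, you would accept some core necrosis, cut on plating day and allow only 1–3 hours of recovery.

Your slices go straight from the shaker into fixative, so they never need to attach. Early sectioning improves the supply of oxygen and nutrients to the interior and helps limit necrosis. Feed them as usual and fix at day 130.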